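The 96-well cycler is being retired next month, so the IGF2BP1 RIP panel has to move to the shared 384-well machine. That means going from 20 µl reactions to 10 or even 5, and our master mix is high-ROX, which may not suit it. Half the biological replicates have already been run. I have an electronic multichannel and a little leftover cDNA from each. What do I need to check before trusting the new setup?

Run a bridging plate with your leftover cDNA at 10 µl, which is much more forgiving to pipette than 5 µl. Absolute Cqs can shift between machines, but the IP minus input difference should hold.

Check the ROX requirement first. A 7900HT takes high ROX, QuantStudio and ViiA 7 instruments want low ROX, and a CFX384 or LightCycler 480 needs none, so your mix is usually fine there. If necessary, buy the low-ROX version of the same mix.

Then work in this order, saving the leftovers for last:

- Run a five-point dilution series of ordinary cDNA for each primer pair, looking for 90 to 110% efficiency, one melt peak and clean no-template controls.
- Dispense one reaction across edge and centre wells. A Cq SD above about 0.2 suggests pipetting error or evaporation.
- Run matched input, IP and IgG leftovers for a strong target, a weak target and a negative, ideally on both machines. Aim for ΔCqs within about 0.5 cycles, with no consistent bias.

Keep primer concentrations and the template fraction unchanged, pipette at least 2 µl, and spin the sealed plate. IgG wells will drop out first, since they have the fewest copies.

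Keep each replicate's input, IP and IgG together on one plate per gene. If the bridge disagrees, finish on the old cycler, so test this week.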